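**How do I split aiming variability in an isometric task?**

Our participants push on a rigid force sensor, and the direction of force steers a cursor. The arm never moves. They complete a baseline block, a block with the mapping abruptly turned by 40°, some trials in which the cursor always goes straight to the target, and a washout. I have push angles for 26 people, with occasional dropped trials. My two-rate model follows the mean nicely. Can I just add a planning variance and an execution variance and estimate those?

**Best answer**

Variability rises during early adaptation, apparently because the fast state gets noisier as it gets larger. Two fixed variances cannot express that. They can overstate execution variance by something like half and miss most of the fast planning variance, while still matching the mean.

Build the dependence into your model:

```
y = cᵀx + v;  Var(v) = σ²
x_next = Fx + bu + gv + w
Cov(w) = Q = diag(s², s² + κ²x_f²)
```

Your push angle is y, the states are x = [x_s, x_f]ᵀ, c = [1, 1]ᵀ, and u is the required compensation. With diagonal retention A and error sensitivities b, feedback trials use F = A − bcᵀ and g = (q−1)b. Your straight-to-target trials use F = A, g = qb and u = 0. Fit q, the anticipated fraction of execution noise, between zero and one.

For each participant, maximize the likelihood from this Kalman filter, where m and P are the predicted state mean and covariance:

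```
S = cᵀPc + σ²;  y ~ N(cᵀm, S)
K = (FPc + gσ²)/S
m_next = Fm + bu + K(y − cᵀm)
P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ
```

Replace x_f² with m_f² + P_ff, and use K = 0 on dropped trials.

Next, fit two rivals with κ = 0, one with fixed execution variance and one with σ² + λ²(previous error)². Compare AIC, but expect small gaps.

The sharper test uses data minus each person's noise-free trajectory, rather than filter innovations. Calculate variance and lag-one autocovariance in sliding windows of about 21 trials, average over participants, and process simulations from each model identically. Planning noise carries over and lifts autocovariance after the rotation. Error-dependent execution noise triggers opposite corrections, lowers autocovariance, and predicts a strong variance spike at washout.

If scaling wins, report σ², s², κ, q and trial-averaged fast planning variance. Simulate and refit under each model to assess precision and bias. The support so far is modest and comes from healthy adults reaching, so do run the comparison on your sensor data. Deliberate re-aiming may also count toward fast planning noise.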